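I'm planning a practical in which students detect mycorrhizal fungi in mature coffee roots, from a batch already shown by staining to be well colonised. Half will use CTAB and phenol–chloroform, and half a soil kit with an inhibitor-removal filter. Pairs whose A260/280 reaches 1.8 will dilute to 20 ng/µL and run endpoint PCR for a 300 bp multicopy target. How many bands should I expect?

Most people would worry that the roots hold no fungus, but your staining settles that. I would look instead at the entrance requirement, which removes samples before the real test sees them. When such a requirement describes only the most conspicuous successes, a whole class of real ones disappears. Mammary cell cultures scored by visible organoids suffer this way: wells that look empty often yield colonies when replated, because their clones were merely small.

Your empty-looking wells will be the extracts with poor spectra. Phenolic-rich roots leave ultraviolet-absorbing material that needn't stop polymerase at working dilution. As written, expect few bands or none, because hardly anyone will be allowed to run a reaction, and the class will conclude that both methods failed.

The two methods can actually behave quite differently, in a way that no spectrum would tell you. Soil-kit DNA can give the band with A260/280 around 1.1 and A260/230 around 0.3. CTAB DNA can score slightly better and give nothing, whether from inhibition or too little template. That rests on few samples, so rehearse with your batch.

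Drop the 1.8 requirement and keep the nominal 20 ng/µL dilution, which works for kit extracts even though their readings probably exaggerate the DNA. Have every pair amplify 2 µL in 25 µL for 35 cycles, and count an extract as usable if it gives a distinct 300 bp band while the no-template control stays blank.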